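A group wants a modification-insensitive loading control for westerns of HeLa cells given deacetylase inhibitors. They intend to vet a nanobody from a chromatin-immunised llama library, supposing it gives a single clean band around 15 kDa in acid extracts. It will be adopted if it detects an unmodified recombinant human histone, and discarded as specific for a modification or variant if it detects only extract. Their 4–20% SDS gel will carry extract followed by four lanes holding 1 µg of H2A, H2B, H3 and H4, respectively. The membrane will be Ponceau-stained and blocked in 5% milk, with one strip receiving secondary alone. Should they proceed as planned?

A band on this blot records nanobody bound to whatever protein sits at that position, in whatever shape it has regained after transfer. The group wants a band in extract alone to mean that binding needs a modification or variant. That follows only if the recombinant lanes offer everything else the extract offers.

Do they? Quantity is hardly a concern, since 1 µg is generous and Ponceau will reveal failed transfer. The secondary-only strip covers signal from the detection reagent. Milk is mainly a worry for phospho-epitopes, and a clean extract band would show that it permits binding.

What the recombinant lanes lack is partners. The llama was immunised with chromatin, in which histones are folded together, and nanobodies often recognise folded surfaces. One could well bind the H2A–H2B dimer and neither protein alone.

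Wouldn't SDS destroy such an epitope? It would during the run, but H2A and H2B migrate very close together near 15 kDa, with H3 nearby. Overlapping histones could partly refold and associate on the membrane as the detergent washes away. Extract would then give one clean band while all four recombinant lanes stayed blank. This is only a possibility, but the rule would misread it as modification specificity and discard a potentially useful reagent.

And does a positive recombinant lane justify adoption? It shows that no modification is required, but leaves open whether acetylation blocks binding. A nanobody against a lysine-rich tail could pass, then lose signal in precisely the treated samples it must normalise.

They should make two additions before running the gel. The first is a lane containing all four recombinant histones mixed. If that is positive while the single lanes are blank, the epitope probably spans partners and the nanobody stays in contention; if it too is blank, discarding is reasonable. The second is inhibitor-treated extract beside untreated extract, at matched, non-saturating loads. They should adopt a nanobody that binds single or mixed histones only if its signal relative to Ponceau is unchanged by treatment.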